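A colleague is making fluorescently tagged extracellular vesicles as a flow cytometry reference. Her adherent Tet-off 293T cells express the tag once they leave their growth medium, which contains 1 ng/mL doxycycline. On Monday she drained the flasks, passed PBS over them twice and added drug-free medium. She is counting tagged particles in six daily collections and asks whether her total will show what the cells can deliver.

Taking that total as the cells' capacity could undersell them. Rinsing tends to make multi-day output lower and more erratic, probably because it unsettles the fragile monolayer. At this doxycycline dose, medium replacement should provide enough dilution by itself.

Next time she should drain gently, omit the PBS and slowly add warm, drug-free medium. She should replace that after one day and begin collecting after two. Support comes from just one vector-producing pool, so she should confirm the benefit for vesicles by comparing whole-run particle totals per cm² in replicate rinsed and unrinsed flasks.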